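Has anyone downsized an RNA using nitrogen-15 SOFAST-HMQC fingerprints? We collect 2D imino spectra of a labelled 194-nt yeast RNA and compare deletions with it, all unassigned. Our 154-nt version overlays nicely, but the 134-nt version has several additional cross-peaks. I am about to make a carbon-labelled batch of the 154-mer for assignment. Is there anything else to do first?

Go shorter first. Your 134-mer may contain a leftover strand that mispairs, and deleting more could rescue it. Detecting iminos in two dimensions changes none of that. Continue in 10-nt cuts, including unequal cuts at the two ends, and watch for reference cross-peaks returning under unchanged conditions. If one construct has extras and its shorter neighbour lacks core signals, test every intervening length with one end held still. A single residue can decide the fold without any model flagging it. Label the smallest version with an intact core fingerprint, no extras and a matching NOESY.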